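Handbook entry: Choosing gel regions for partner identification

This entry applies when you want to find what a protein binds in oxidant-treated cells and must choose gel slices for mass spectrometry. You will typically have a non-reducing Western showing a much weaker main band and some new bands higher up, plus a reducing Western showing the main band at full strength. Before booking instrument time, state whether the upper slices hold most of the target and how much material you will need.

A Western reports antibody binding, and reversible oxidation can leave a protein at monomer size yet undetectable. The upper slices may therefore hold little target. Reducing the lysate restores the band either way.

1. Give cells 100 mM N-ethylmaleimide for five minutes before lysis to prevent thiol exchange. Compare reduced samples with and without it, since it can impair binding.
2. Separate control and treated lysates slowly without reductant, including ladder to mark the eventual diagonal.
3. Only now reduce the excised lanes, because position already records original size. Begin with 500 mM DTT, 65 °C, 15 minutes. Titrate to a plateau, or monomer may stay hidden.
4. Run each strip across a second gel under reducing buffer and blot. Peroxiredoxin 1 dimer should leave the diagonal, confirming reduction.
5. Calculate C/(C + D) from unsaturated signals, where D is diagonal monomer and C is monomer released from larger species. This approximates the complexed share.
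6. Scale the preparation to that share, allowing a margin because large complexes enter gels unreliably. If D dominates, any partners found describe a minority pool.

Support for masking is qualitative and limited to one protein, so test each target.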